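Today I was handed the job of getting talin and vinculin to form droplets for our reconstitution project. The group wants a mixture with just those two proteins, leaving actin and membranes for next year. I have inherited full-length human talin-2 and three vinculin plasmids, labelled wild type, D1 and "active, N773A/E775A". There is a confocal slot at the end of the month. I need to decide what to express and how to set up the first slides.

My instinct is to grow the one marked active, but how open does it need to be? Talin-2 will be autoinhibited, and I am supplying nothing else to open it. Vinculin's head grips its tail through two contacts, and N773A/E775A weakens only one. With the other intact, I should expect essentially no droplets. D1 has no tail to inhibit it, yet it also fails, probably because binding alone does not connect talin dimers.

So cloning comes first. I will add K944Q, R945Q and K1061Q to the full-length N773A/E775A plasmid and express it in bacteria with a C-terminal SNAP–His tag for labelling. These five changes may be more than the minimum, but they suffice. I will also make a version with A50I added, to block talin binding.

Next I will confirm that our talin-2 retains its dimerisation domain. Talin-1 would give smaller droplets. Talin-2 E1772A could increase condensation later, although it will not condense alone.

On the day, I will premix the stocks and dilute them into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Condensation is salt-sensitive, so I must count what the stocks bring in. An equimolar series from 1 to 6 µM is my starting guess. After an hour at room temperature, I will image it and choose a concentration from total droplet volume.

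I want spheres that fuse and recover after bleaching, compared at equal ages because recovery slows with time. Wild type and the A50I version should give none, and talin without its dimerisation domain should give far less. If every slide is blank, I will recheck the vinculin construct before adding crowder.

For next year, I must remember that these tail residues are implicated in lipid binding, and that the requirement may differ outside this buffer.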